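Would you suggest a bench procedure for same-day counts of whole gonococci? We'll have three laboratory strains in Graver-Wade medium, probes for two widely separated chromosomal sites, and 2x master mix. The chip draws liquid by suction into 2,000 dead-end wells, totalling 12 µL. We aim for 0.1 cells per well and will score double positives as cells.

Unrelated fragments landing together might seem the main threat, but at your occupancy such coincidences are uncommon and can be corrected for.

Think instead about the journey to the well, which each counted unit must finish in one piece. Any solution that opens it on the way turns one unit into dispersed debris. For gonococci, PCR mix can be such a solution, because they lyse in alkaline conditions. The customary single tube of sample and reagents therefore risks low cell counts and inflated free DNA, and quick pipetting only reduces the time available for damage.

Let the cells make that journey in culture medium. Dilute each strain in fresh Graver-Wade and draw in 2.5 µL holding about 250 colony-forming units. Only then draw in 8 µL of PCR mix, made with 5 µL of your 2x stock. Add oil straight away and cycle, starting with 10 minutes at 95°C. A cell that the reagents open now leaves both targets where you can count them together.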